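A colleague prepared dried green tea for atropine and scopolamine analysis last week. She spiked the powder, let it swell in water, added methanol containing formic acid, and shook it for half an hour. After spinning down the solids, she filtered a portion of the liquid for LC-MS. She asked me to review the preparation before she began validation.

Wetting tea is a concern when acetonitrile and citrate salts split the extract into two layers, because protonated tropane alkaloids probably stay in the discarded aqueous one. Her acidified methanol and water remain a single liquid, however, so dissolved alkaloids have no second layer to disappear into. Here the water swells the leaf and helps dissolve the charged compounds, and there is no reason to remove it. I told her to keep the preparation as written and proceed with the usual recovery and matrix effect checks.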